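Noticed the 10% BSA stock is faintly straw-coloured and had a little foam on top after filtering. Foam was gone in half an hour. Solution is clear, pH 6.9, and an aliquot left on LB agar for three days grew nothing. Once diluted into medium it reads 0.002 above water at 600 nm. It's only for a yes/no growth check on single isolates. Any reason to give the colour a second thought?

No, a faint straw colour is normal for 10% BSA. It comes from traces of serum pigments that stay bound to the albumin, and it varies a little between lots. Brief foaming is also what you'd expect after filtering a concentrated protein. Your pH and sterility check are reassuring, and 0.002 at 600 nm is far too small to affect a yes/no result.

Go ahead and use it, with the usual uninoculated medium plus BSA as your blank. Keep the working stock at 4°C, and freeze whatever you won't use within a few weeks in aliquots at -20°C.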